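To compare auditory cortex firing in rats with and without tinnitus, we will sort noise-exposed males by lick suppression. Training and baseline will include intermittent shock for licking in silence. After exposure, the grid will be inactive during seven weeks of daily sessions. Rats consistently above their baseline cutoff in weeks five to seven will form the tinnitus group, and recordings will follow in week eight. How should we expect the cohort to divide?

The sorting relies on animals obeying a rule long after anyone enforces it. Learned suppression extinguishes under those conditions, so failing the test ceases to indicate any particular disorder.

With the grid inactive, even unexposed rats cross a cutoff set under shock. Expect nearly the whole cohort to land in the tinnitus group, leaving few negatives. Misclassified rats would dilute any cortical difference, and you might conclude that none exists.

Continuing limited shock keeps controls suppressed without wiping out tinnitus-like licking. After awake, bilateral exposure, a roughly even split is then plausible, though other exposures may differ. Amend the protocol as follows.

1. Set each rat's one-second shock at the lowest current that breaks spout contact.
2. In final training, exempt the first two seconds of silence and shock at most half of silent licks, limited to two per preceding band and ten per session.
3. Retain that schedule and current through baseline and all seven weeks.
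4. Run shams identically, and confirm that they stay within cutoff before assigning recording groups.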